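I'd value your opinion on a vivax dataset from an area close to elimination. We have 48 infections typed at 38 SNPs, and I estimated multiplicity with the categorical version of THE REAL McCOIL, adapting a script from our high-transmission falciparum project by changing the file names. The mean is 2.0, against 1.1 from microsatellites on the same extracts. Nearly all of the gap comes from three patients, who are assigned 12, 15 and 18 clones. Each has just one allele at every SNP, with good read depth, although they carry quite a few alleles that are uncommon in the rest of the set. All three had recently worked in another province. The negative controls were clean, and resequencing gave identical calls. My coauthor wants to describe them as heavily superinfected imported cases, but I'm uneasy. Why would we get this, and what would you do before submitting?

You're right to be uneasy. These are very likely single-clone infections inflated by settings meant for high transmission. A dozen distinct clones would give many mixed calls, and counting these three as one each brings your mean to about 1.1, matching the microsatellites.

Look at maxCOI, the ceiling, and M0, the initial multiplicity, in the inherited script. The defaults are 25 and 15. At high values, the model explains unmixed calls as miscalled heterozygotes, so a generous ceiling can let single clones with many uncommon alleles receive huge estimates. The exact cause is uncertain: the chain may stick near a high start, or allele frequencies may be poorly estimated from so few infections.

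Set maxCOI to the highest multiplicity your microsatellites credibly support, with M0 within it. Raise it if samples at the ceiling have enough mixed calls to suggest more clones. Also rerun under the old ceiling with M0 set to 1, 5 and 15, using several seeds and 10,000 iterations, and compare those patients' traces. Estimates that jump with either setting are artifacts. If they climb from 1, also check the input coding and whether the error rate e2 is set far above the usual 0.05. Should the fit remain unstable, report monoclonal versus polyclonal infections directly from the calls and microsatellites.

I'd drop the superinfection claim and state the ceilings and starting values in the methods. Importation remains plausible given the travel and unusual alleles, so compare their genotypes with parasites from that province if you can.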